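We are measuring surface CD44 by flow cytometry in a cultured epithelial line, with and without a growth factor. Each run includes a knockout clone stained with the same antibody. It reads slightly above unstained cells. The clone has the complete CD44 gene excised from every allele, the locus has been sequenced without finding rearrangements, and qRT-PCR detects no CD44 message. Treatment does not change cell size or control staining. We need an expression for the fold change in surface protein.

Begin with what the cytometer records. Within its linear range, mean fluorescence is the sum of background, B, and a term proportional to the amount of target. Background includes autofluorescence and nonspecific antibody binding.

Let untreated cells carry an amount P, let treatment multiply that amount by R, and let k be the fluorescence per unit of protein. The untreated and treated readings are then:

U = B + kP

T = B + kRP

If the knockout retains a fraction f of the untreated amount, its reading is:

K = B + kfP

Subtracting the knockout from both readings and dividing gives:

(T − K)/(U − K) = (R − f)/(1 − f)

The usual subtraction therefore recovers any fold change correctly provided that f is zero.

That condition can fail when an edit merely removes the start codon or shifts the frame just beyond it. The message may persist and be translated, probably from a later in-frame ATG. Limited evidence suggests that f can then reach about 0.1, and a comparison with a transcript-free null is needed to measure it.

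Here the complete gene has been excised, the locus is verified, and no message is detected. This clone has no template for CD44, so f = 0 and K = B. Its small excess over unstained cells reflects nonspecific binding, which belongs in the blank. The expression reduces to the ordinary one:

**R = (T − K)/(U − K)**

To apply it, stain all three samples together and acquire them at identical settings, with no signal off scale. Gate live single cells consistently, and take arithmetic mean fluorescence on a linear scale. Calculate R within each run using that run's knockout reading. Finally, summarize R across independent cultures and give a confidence interval. The existing clone is a sound blank for this calculation.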